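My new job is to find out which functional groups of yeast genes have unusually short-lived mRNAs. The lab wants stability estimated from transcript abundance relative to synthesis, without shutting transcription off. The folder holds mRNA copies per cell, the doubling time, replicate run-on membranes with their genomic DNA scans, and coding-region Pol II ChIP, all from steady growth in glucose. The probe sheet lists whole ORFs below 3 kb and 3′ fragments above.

Turnover will come from rate divided by abundance, so any error in the rates passes straight into my answer. Run-on signal sinks with ORF length faster than ChIP does, even after dividing by genomic DNA. Groups rich in short genes would look too heavily transcribed, and therefore too unstable. Merely closing the step at 3 kb wouldn't save me, because the excess slope lies within each probe class.

First I'll divide each membrane by its own genomic DNA scan, normalize, and average, without dividing by length. I'll put both assays in log2 and z-score them across the genes they share, noting the run-on log2 mean and standard deviation (SD).

Next comes the part that matters most. On each side of 3 kb, I'll fit a lowess curve against length for each assay, with a 20% span, or wider if it wobbles. The run-on curve minus the ChIP curve gives the bias at each length. I mustn't subtract individual ChIP values, which would strip out real signal and bring in inactive polymerases. The fold error is 2^(bias × SD), and if it stays near one I can skip correcting. Otherwise each log2 rate becomes (z − bias) × SD + mean, which I'll back-transform.

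The result should parallel ChIP with no extra boundary step. I'll also find independent Pol II and H3K36me3 data and compare Spearman correlations before and after, since this approach comes from one platform and trusts ChIP's slope.

For absolute units, I'll scale against the roughly 2,000 genes with the highest steady-state rates, calculated as copies × ln2 × (1/half-life + 1/doubling time) with published half-lives. My overall time scale will therefore be borrowed. Then decay constant = rate/copies − ln2/doubling time, and I can compare groups. I'll flag that this assumes uniform elongation speed and that double-stranded probes pick up antisense transcription.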